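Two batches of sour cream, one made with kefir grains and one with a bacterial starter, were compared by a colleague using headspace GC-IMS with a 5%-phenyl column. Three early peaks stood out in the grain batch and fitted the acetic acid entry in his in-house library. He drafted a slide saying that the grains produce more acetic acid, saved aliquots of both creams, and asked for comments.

The slide is premature, since ethyl acetate and diacetyl together can pass for the acid, which itself may escape detection at 700 mg/L. Not every laboratory sees this overlap, so he needs separate runs of all three standards. He should assay both creams and, if necessary, spike the bacterial one to at least the grain batch's acid level at matched pH. If it still lacks the peaks, acid is an unlikely source, and any matching aroma standards become tentative identifications. For diacetyl overlap, he could try a drift tube around 120 °C, within its rating, or a polar column.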